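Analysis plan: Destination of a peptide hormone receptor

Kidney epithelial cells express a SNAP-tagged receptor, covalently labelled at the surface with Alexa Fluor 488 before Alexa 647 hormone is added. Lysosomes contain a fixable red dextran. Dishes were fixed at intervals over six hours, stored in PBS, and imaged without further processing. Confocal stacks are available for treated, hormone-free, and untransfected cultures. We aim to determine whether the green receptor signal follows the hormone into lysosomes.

The natural first approach is to measure green fluorescence inside dextran-positive compartments in the existing stacks, and we will do exactly that. It can underestimate delivery when the green signal comes from EGFP, which is dimmed by acid and may remain masked after fixation and neutral storage. Such samples need permeabilization at neutral pH before absence is interpreted. Here the fluorophore is Alexa Fluor 488, whose brightness is essentially unchanged between lysosomal and neutral pH. No additional preparation is needed.

The analysis will proceed as follows.

1. We will verify that acquisition settings match across dishes, and exclude saturated or out-of-focus stacks with treatment labels concealed.
2. We will outline cells and segment lysosomes from dextran, applying one thresholding rule throughout.
3. We will subtract local background from the receptor and hormone channels. Untransfected cultures will define the green detection limit.
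4. For each cell, we will calculate the lysosomal fraction of each label as its summed intensity within the lysosome mask divided by its summed intensity in the whole cell.
5. We will average cells within each independent culture and plot both fractions against time, with confidence intervals. Hormone-free cultures will provide the baseline for constitutive delivery.
6. We will plot whole-cell green intensity alongside these fractions, so that loss of label is not mistaken for redistribution.

A receptor fraction that rises above baseline as hormone arrives will be read as hormone-dependent delivery of the label. Hormone arrival without green signal above the detection limit will be reported as "receptor label not detected in lysosomes of unpermeabilized cells", consistent with separate sorting.

Because a dye can outlast the protein that carried it, these images will not establish whether delivered receptor remains intact. Any claim of degradation will require a separate 24-hour immunoblot series, and stable total receptor will not be taken to exclude delivery.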